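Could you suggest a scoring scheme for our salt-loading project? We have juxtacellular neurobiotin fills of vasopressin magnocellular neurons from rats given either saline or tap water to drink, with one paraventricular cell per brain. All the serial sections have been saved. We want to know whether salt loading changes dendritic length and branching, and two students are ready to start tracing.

First establish which processes are dendrites. These neurons can have two to four axon-like processes leaving the soma or proximal dendrites. If your students exclude one axon and measure the remainder, axonal length may enter the dendritic totals and create or mask a treatment effect.

Have them work blind to group, as follows.

1. Number every origin at 100×, including those in neighboring sections, and confirm each attachment through focus.
2. Follow every process completely before labeling it. If one fades at the fornix, stria medullaris or internal capsule, inspect the tract and its targets, and record any continuation as inferred.
3. Score beaded fibers that curve past the fornix toward the median eminence as main axons, and their branches as collaterals.
4. Score other independent processes as axon-like if they contain vesicular glutamate transporter 2, run far without tapering, or branch extensively into fine beaded strings.
5. Leave short beaded offshoots of dendrites unclassified.

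Tabulate the classes separately, then compare groups with and without the unclassified material. Few cells have been described this fully, so let each tracing show whether extra axons are present.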